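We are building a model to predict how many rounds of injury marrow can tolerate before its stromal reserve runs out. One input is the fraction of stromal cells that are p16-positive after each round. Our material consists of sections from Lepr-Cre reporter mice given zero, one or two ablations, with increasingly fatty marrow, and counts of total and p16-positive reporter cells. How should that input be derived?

Injury converts some stroma (s) into adipocytes (a), which remain labeled alongside other descendants (o). With cell densities N and positive rates r, the observed fraction is

(Nₛrₛ + Nₐrₐ + Nₒrₒ)/(Nₛ + Nₐ + Nₒ).

If adipocytes have the highest rate, increasing Nₐ raises this fraction even when rₛ never changes. The model needs rₛ alone, which pooled counts cannot supply. Therefore, co-stain p16 with perilipin and LepR, assign nuclei in z-stacks, and tally each type separately. For each mouse, enter rₛ = Pₛ/Nₛ, where Nₛ counts perilipin-negative, LepR-positive reporter cells and Pₛ counts those also expressing p16.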